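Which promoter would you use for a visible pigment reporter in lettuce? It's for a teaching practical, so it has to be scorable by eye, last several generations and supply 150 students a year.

I'd use the Arabidopsis ubiquitin 10 promoter with the pea RBCS terminator, driving RUBY, and keep evenly pink lines. Parsley PcUbi is another option to test. The red betalain is visible in seedlings without substrate or equipment, and ubiquitin promoters are a better bet over generations than 35S, which is prone to silencing in lettuce.

Resist picking only the darkest plants, since seed matters more here than intensity. Lettuce's own ubiquitin promoter and terminator give stronger color, but the solid red plants can grow well yet set only a few dozen seeds or none, apparently through male sterility. Wild-type pollen can rescue such a line, but is unlikely to give enough seed for a class.

Make 15 to 20 independent events, and keep three or four that are clearly scorable, set seed well and segregate 3:1, counting both pink (probably hemizygous) and red as colored. Check that color and seed set hold through T3, including in homozygotes, where both silencing and fitness costs can increase. Use a green cultivar that transforms readily, such as Cobham Green, so that anthocyanin can't confuse the scoring.

If you only get one round of transformation, build a tissue-restricted version alongside. A Rubisco small subunit promoter concentrates color in green tissue, though that includes the bracts, so still check seed set. A root-specific promoter suits seedlings scored on damp paper, since red shows well on white roots and the flowers are spared, but it needs validating in lettuce. I'd keep 35S for transient infiltration practicals.

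At 20 seeds per student, you need 3,000 a year, or about 4,000 with spares. Fully fertile plants usually give several hundred to a few thousand seeds each, so bulking 30 to 40 should cover about five years. For a segregation practical, harvest hemizygous plants individually and test each batch for the 3:1 ratio.

Store the seed sealed over silica gel at 4 °C in yearly portions, so every class gets the same early generation and silencing has less chance to develop. Germinate it at 18 to 20 °C in the light, because lettuce can go dormant above about 25 °C, and do a trial sowing a month before the class.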